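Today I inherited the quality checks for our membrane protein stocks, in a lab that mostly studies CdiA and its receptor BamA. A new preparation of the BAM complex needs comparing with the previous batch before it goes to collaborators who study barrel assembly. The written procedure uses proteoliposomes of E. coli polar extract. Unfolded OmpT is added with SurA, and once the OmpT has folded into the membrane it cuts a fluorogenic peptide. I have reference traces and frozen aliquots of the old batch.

BamA, membrane insertion and a cleavage readout together make me wonder whether this ought to be done in DMPC. That change is needed when CdiA is the protein going in. It seems to insert under its own power after binding BamA, and it fails to cleave in extract even though BamA works there.

What is doing the cutting here? It is OmpT, which becomes active after BAM has folded it. The fluorescence therefore reports the complex's own catalytic job, and extract is an established lipid for that. Changing it would only spoil the comparison with the reference traces.

I will follow the procedure as written, reconstituting old and new batches side by side at equal protein-to-lipid ratios. Each gets the same OmpT, SurA and peptide concentrations, and I will include wells with empty vesicles and wells without OmpT. I will compare background-corrected maximum slopes, allowing for the amount of BAM recovered. If they agree within our normal replicate scatter, the batch can go out, labelled as tested for barrel folding.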